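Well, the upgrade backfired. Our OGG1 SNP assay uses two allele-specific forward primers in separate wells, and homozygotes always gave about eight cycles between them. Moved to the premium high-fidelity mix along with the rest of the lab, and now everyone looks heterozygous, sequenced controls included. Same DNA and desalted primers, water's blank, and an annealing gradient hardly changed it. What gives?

Your new polymerase is almost certainly proofreading away the allele specificity. The assay depends on a mismatched 3′ base extending poorly. A high-fidelity enzyme removes that base and extends the trimmed primer, so both wells amplify and everyone looks heterozygous. Changing the annealing temperature won't stop that.

I'd go back to your old mix, or any hot-start Taq without proofreading, using the original cycling conditions. Avoid long-range and high-fidelity Taq blends, which contain a proofreader. Fidelity gains you nothing here, since you only need to know which well comes up first.

To confirm, run both sequenced homozygotes, a heterozygote and water with the two mixes side by side. Taq should restore about eight cycles between wells for homozygotes, with the heterozygote's wells within a cycle or so of each other.

If you have to use the new mix, reorder both forward primers with phosphorothioate bonds at the last two or three 3′ linkages, which resist trimming. Protection can be incomplete, so repeat the gradient and reset your calling thresholds with the controls. Simply buying purer unmodified primers won't help. For a handful of urgent samples, you can also amplify across the SNP with the new mix and Sanger sequence it.

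Rerun everything genotyped since the switch, because those heterozygous calls can't be trusted.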